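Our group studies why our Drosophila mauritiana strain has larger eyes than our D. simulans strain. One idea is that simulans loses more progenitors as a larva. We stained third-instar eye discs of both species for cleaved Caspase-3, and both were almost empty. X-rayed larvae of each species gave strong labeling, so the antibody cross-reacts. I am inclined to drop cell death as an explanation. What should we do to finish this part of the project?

Keep the hypothesis open until you have tried an antibody against cleaved Dcp-1 in both species. Two almost empty stains could conceal a real difference. In D. melanogaster, anti-cleaved Caspase-3 can respond strongly to induced death yet miss progenitors dying normally, so your X-ray controls establish cross-reactivity without establishing the sensitivity you need.

Dcp-1 staining can expose a band of those progenitors just ahead of the morphogenetic furrow. Even in melanogaster, the evidence is limited and laboratories get conflicting results for unexplained reasons. Your untreated discs must show whether it helps in these species.

1. Rear both strains alike and match their developmental stages. Give half of each strain's discs anti-cleaved Dcp-1 (Cell Signaling, Asp216, initially 1:200) and the other half Caspase-3. The shared rabbit host prevents ordinary double staining.
2. Include X-rayed discs to confirm that the Dcp-1 antibody also reacts in each species.
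3. Counterstain with phalloidin, acquire confocal stacks and search along the anterior edge of the furrow.
4. Trace the anterior eye field on each maximum projection. A local difference could be lost in a whole-disc average.
5. With acquisition settings and threshold fixed for each antibody, compute positive pixels within the trace divided by all pixels within it. Compare species using the same marker, because there is no conversion between markers. The ratio does not tell you how many cells die per hour.
6. Where genetic tools permit, test any signal by jointly knocking down *reaper*, *hid* and *grim* in progenitors, which should nearly abolish it. Otherwise, state that specificity was not tested genetically.

Present the marker, the distribution of labeling and the ratio for each strain. More labeling in simulans would make progenitor loss worth pursuing. If neither antibody labels much, say that you detected little apoptosis with either under these conditions, which still leaves undetected death possible.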